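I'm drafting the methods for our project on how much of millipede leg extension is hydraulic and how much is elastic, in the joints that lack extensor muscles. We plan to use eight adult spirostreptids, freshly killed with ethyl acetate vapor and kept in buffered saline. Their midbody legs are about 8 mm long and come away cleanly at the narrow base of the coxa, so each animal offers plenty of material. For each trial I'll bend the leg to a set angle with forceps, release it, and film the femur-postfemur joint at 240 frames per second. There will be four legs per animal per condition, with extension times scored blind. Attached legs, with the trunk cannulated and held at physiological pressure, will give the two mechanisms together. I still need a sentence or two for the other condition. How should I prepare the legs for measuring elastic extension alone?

The clean break at the narrow coxal base makes detached legs tempting, but it may not remove the hydraulics. Such a small opening could pinch shut or become plugged with tissue and clotted hemolymph. Bending a sealed leg would then pressurize the trapped fluid, which would push the joint straight on release and look just like elastic recoil. A partly blocked opening could mislead you the other way, slowing extension as fluid is drawn back in. Dropping the trunk cannula to zero would still leave fluid passing through that narrow base.

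You might hold the leg bent for longer to let the pressure leak away, but that only helps if there is a leak. Meanwhile, the cuticle and joint membrane relax under sustained strain, so a long hold risks draining the very spring you want to measure. Leaving detached legs to sit is no better, since it allows plugs to form and flexors to stiffen. The saline already takes care of drying, and any effect of ethyl acetate is shared by both conditions.

The fluid therefore needs a wide exit close to the joint. Cutting off the tip would provide an opening, but it would also reduce the mass and drag of the moving part and so alter your extension times. An opening in the femur leaves that part intact. I can't say how often an unvented leg would seal, but I am fairly confident you shouldn't rely on it staying open.

I would detach and vent the legs, check that the vent is clear, and keep the hold brief and equal in both conditions. Your methods could read: "Legs will be detached at the coxa and vented under saline through a window in the femoral wall, avoiding the joint membrane and flexor attachments, with free flow confirmed by movement of dyed saline through the window during flexion. With the femur supported without compression, each leg will be bent to the same angle as attached legs and released after a one-second hold in both conditions."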